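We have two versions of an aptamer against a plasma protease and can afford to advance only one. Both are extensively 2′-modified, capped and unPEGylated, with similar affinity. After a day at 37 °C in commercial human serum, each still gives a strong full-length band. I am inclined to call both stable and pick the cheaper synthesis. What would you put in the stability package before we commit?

Human sera differ so much in nuclease activity that an aptamer lasting all day in one may be mostly gone within hours in another. Your bottle could be mild enough to conceal a severalfold gap between the versions.

Buy at least three individual sera that have not been heat-inactivated, plus capped, PEG-free pegaptanib oligonucleotide as a clinical yardstick. Find which serum destroys the yardstick fastest, and save some. Then test all three molecules together in each serum at 37 °C, keeping concentrations and serum percentage the same. Take a prequenched zero, then samples at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit the intact fraction on denaturing gels to exp(−kt), and express each half-life, 0.693/k, relative to the yardstick's in that serum.

Favor a version that equals or beats it in the most active serum, survives adequately in the others, and retains binding. If both qualify, cost can decide. How common highly active sera are is poorly known, so screen more donors if nothing decays.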